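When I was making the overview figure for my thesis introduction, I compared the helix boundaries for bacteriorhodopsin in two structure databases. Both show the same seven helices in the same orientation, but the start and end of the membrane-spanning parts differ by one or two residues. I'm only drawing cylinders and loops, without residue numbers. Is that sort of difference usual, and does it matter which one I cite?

Yes, that's entirely usual, and either database is fine to cite. The membrane has no sharp edge, so different methods, or different structures of the same protein, routinely shift the boundaries by a residue or two. Your cylinders and loops will look the same either way.

Cite the one you actually drew from, along with the PDB entry and its original paper, and describe the figure as a schematic in the legend.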